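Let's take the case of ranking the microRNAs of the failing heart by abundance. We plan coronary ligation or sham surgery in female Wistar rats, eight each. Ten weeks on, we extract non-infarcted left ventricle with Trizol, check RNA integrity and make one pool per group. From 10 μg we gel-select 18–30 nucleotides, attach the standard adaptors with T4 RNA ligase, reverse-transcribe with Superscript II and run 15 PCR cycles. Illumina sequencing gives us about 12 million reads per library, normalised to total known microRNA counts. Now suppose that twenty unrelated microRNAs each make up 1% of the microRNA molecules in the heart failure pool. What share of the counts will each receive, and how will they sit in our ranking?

For 1% of the molecules to become 1% of the counts, each microRNA has to pass through library preparation with about average efficiency. Counting noise won't disturb that much. If most of your 12 million reads are known microRNAs, 1% is roughly 100,000 reads, with a relative sampling error near 0.3%. Pooling hides variation between rats, but your twenty are equal in the pool itself, so that doesn't matter here.

Ligation is a much larger concern. T4 RNA ligase depends on the bases near each end, on how the microRNA folds and on how it pairs with the adaptor. With fixed adaptor sequences, some microRNAs present an accessible junction and others hardly ligate, and the efficiencies of the two ligations multiply. A twofold difference would already shift ranks, whereas unrelated sequences commonly differ tenfold and sometimes a hundredfold or more. Reverse transcription and 15 PCR cycles add some bias, probably less. Deeper sequencing or more libraries would reproduce the same distortion.

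You might also worry that this creates false changes between failing and sham hearts. However, a given sequence carries about the same bias in both libraries, so it largely cancels in that ratio. It doesn't cancel when you compare different microRNAs, as a ranking does.

So your twenty will not each receive 1% or sit together. As a rough estimate, expect shares from a few hundredths of a percent or less up to several percent, with more than half below 1%. Some will appear among the top microRNAs, while others fall dozens of places, beneath species that are really much rarer. You can't reliably predict which without calibration, so report the list as a ranking of read counts. To rank abundance, use adaptors with randomised ends, run an equimolar synthetic pool alongside to estimate correction factors, and check key candidates by RT-qPCR against synthetic standard curves.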